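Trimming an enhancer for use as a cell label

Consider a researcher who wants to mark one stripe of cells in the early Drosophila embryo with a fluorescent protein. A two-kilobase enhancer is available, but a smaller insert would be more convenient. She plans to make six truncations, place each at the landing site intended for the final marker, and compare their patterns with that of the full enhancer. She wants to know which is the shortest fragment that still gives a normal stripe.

The telling detail is that the fragment will be chosen on its output alone. Nothing will be inferred about what the discarded DNA does, so one pass through the truncation series is enough.

More is needed when lost expression is used to identify an activator. In reporters of the even-skipped stripe 2+7 enhancer, stripe 2 disappears when predicted Caudal sites are mutated and returns when Hunchback sites are mutated too, because the Caudal-site sequences restrain Hunchback repression. Assigning roles there takes the wild type, both single mutants and the double. For labelling, however, a fragment that loses its stripe is unusable whether it has lost an activator or released a repressor. Double mutants would not change the choice.

The researcher should image each truncation alongside the full enhancer, using embryos of matching age and the same microscope settings. She should compare the stripe's position, width, brightness and timing, and reject fragments that mark extra cells. She then adopts the shortest fragment that reproduces the normal stripe.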